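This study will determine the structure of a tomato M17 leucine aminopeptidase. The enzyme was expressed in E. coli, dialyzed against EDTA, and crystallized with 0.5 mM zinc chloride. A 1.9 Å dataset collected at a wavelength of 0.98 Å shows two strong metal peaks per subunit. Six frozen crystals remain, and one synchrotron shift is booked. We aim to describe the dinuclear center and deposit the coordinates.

Each metal will be identified before final refinement. Manganese from E. coli can remain at both sites despite EDTA and added zinc, although how often is unknown. Modeled as zinc, it would refine plausibly at about 0.8 occupancy and still show an anomalous peak.

1. We will back-soak a crystal in metal-free cryoprotectant and record its X-ray fluorescence, looking for manganese at 5.90 keV and zinc at 8.64 keV.
2. We will measure that crystal at 0.98 and 1.305 Å, spanning the zinc edge at 1.283 Å, with Friedel mates kept separate.
3. We will calculate anomalous difference maps using refined model phases and one resolution cutoff, calibrating against visible sulfur peaks.

The deciding quantity is each site's long-wavelength peak divided by its short-wavelength peak. A ratio near 0.2 supports zinc. A ratio near 1.6 argues against it, and fluorescence will then name the element, with further edges bracketed if needed. Intermediate values may indicate a mixture.

We will refine the supported element with its own scattering factors and distances, without claiming that it is the physiological cofactor.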